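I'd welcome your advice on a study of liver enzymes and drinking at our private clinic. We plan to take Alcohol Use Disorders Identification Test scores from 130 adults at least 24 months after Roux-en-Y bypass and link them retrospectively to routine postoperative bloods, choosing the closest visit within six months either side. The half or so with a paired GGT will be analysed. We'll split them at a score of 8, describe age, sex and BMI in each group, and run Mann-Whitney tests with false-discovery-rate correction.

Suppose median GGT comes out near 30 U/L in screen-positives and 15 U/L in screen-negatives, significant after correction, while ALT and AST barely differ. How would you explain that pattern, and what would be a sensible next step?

I'll start in the gut. After bypass, ethanol largely escapes gastric metabolism and is absorbed quickly, so each drink gives a higher peak. In the liver, repeated exposure increases GGT expression and its release from membranes into bile and blood. ALT and AST mainly escape from injured cells, so GGT can rise while they stay put. Once in serum, GGT is stable through routine handling and clears with a half-life of roughly two to four weeks. A sample taken months from the questionnaire may therefore reflect different drinking, but that would usually blur a difference.

Next I ask who never reaches the final number, since half lack a paired GGT. Could that create the gap? Tested patients merely being more health-conscious wouldn't do it. Testing would have to favour high-GGT drinkers or low-GGT screen-negatives strongly enough to double a median. That is conceivable with tests ordered on suspicion, but unlikely with routine bloods, where missingness mostly limits precision and generalisability.

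I also wonder what else feeds that serum pool. Men tend to have higher GGT and higher screening scores, and weight regain can bring back fatty liver. These could explain part of the gap, but explaining all of it would take a marked imbalance, which your descriptive table should reveal. Similar ALT values also argue somewhat against fatty liver as the main driver.

So I would read this as most likely an alcohol-related rise in GGT without evident excess hepatocyte injury. It doesn't exclude fibrosis, and because 30 U/L is within most reference ranges, ordinary GGT flags would miss many screen-positive patients. I would first model log GGT against score, adjusting for sex, BMI and age, and compare included with excluded patients. Then I would confirm it prospectively with same-day questionnaires, liver enzymes and phosphatidylethanol, a direct marker of recent drinking.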